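When a score responds to an incidental trait, groups rich in that trait stand out falsely.

Disease genes look unusually connected beside random genes in interaction networks. Part of that distinction belongs to the biological functions they concentrate in, which have unusual connections whether or not disease is involved.

In learning tasks, picking the poorer option counts as exploration. Once rewards reverse, however, that option is the old favourite, so people with strong habits look adventurous. Both scores have an uncredited contributor.

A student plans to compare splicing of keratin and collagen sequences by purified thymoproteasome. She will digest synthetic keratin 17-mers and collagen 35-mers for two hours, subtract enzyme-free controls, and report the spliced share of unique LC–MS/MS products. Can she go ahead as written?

Her groups also differ in something that may feed the score.

| Score | Incidental contributor |
|---|---|
| Connectedness | Gene function |
| Exploration | Habit |
| Spliced share | Proportion of products retaining a substrate end |

With constitutive proteasome, terminal products are about half spliced and internal ones about 13%. This probably explains why longer substrates score lower despite allowing more pairings. If thymoproteasome is similar, keratin will have an unearned lead. She needs three additions.

- Analyze terminal and internal products separately, and see whether any lead survives among internal ones.
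- Exclude products sharing junctions with faulty precursors in undigested substrate, because digested impurities mimic splicing and evade her controls.
- Confirm key products with independently synthesized substrate.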